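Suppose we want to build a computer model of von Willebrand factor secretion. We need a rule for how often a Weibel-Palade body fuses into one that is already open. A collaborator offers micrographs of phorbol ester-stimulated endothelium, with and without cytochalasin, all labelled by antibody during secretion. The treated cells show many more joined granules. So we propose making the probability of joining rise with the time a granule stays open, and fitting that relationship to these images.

That fit would build the label into our model. Cytochalasin alone holds granules open for minutes without extra cumulative fusion, so time cannot be the whole rule. The surge needs antibody as well, probably because trapped cargo stalls clathrin-mediated membrane retrieval. Ask your collaborator for drug and vehicle, each stimulated with and without antibody, then fixed and gold-labelled without permeabilisation. Score the fraction of fused granules touching another in serial sections. Fit your model to the antibody-free pair, and treat any additional drug effect with antibody as a separate consequence of obstructed release.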